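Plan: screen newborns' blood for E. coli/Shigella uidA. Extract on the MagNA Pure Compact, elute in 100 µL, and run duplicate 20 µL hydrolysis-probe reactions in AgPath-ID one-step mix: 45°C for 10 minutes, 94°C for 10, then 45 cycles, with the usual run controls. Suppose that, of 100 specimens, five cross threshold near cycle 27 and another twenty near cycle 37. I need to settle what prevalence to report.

Recombinant polymerase and reverse transcriptase are usually made in E. coli and can carry traces of its nucleic acid, including uidA. A copy or so per well gives sporadic signals near cycle 37, which one or two negative controls can easily miss. Cycle 27 represents roughly a thousand times more template, well beyond that background. True low-level bacteraemia could also appear near 37, so those twenty cannot yet be classified. Run a few dozen extraction blanks and no-template wells with the same lots, compare their positive rate and cycle values, and retest the twenty with reagents depleted of E. coli DNA. Report 5% provisionally, with twenty indeterminate, rather than 25%.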